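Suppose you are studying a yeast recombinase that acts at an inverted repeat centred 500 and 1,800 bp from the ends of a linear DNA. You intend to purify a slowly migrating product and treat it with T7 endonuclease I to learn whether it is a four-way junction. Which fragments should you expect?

Each substrate contributes arms a and b, so a junction contains a, a, b and b. Cutting two opposite strands releases neighbouring arms in pairs. Unlike neighbours give a + b, or 2,300 bp. Like neighbours give 2a and 2b, or 1,000 and 3,600 bp.

That textbook calculation assumes that arms stay paired. If they separate, every arrangement gives 500 and 1,800 bp, and the information about pairing orientation is lost.

Single arms can be the main products when this nuclease cuts junctions made at inverted repeats by hyperactive telomere resolvase mutants, even with an asymmetric centre. All four strands are probably cut, but whether symmetry or overdigestion is responsible is unsettled. For your recombinase, this is a risk to check.

To attribute any fragment to junction cleavage, you must exclude other sources. Run purified product without nuclease to reveal existing breaks, and linear substrate with nuclease to reveal cutting that needs no junction. Look for all five sizes, and if the slow band disappears only with nuclease while linear DNA survives, conclude that the digest supports a branched junction.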